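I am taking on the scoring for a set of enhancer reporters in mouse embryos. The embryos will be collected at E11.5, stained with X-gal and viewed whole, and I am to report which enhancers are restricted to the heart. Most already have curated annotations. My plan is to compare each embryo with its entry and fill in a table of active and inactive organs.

The weak cell in that table is "liver inactive". Certain enhancers curated as heart-specific are active in liver as well. I can't say how many, because the evidence is qualitative, coming from expert inspection and pictures of single embryos. If I score with the entry in front of me, I risk copying its omission.

So I need a separate pass for the liver, with the embryos coded and the annotations out of sight. I'll begin with enhancers accessible in human fetal liver. That may or may not prove a good filter, and I won't treat inaccessibility as proof of silence.

Next I need to learn whether looking carefully is enough. I'll take a few embryos that still seem negative and cut 5 µm paraffin sections, avoiding xylene because it might remove stain. A known liver-positive embryo and a stained nontransgenic embryo will go through with them, and their livers should come out blue and unstained respectively.

If sections expose reporter stain that I couldn't see intact, I'll section such embryos before entering a negative. If they match my scores, I'll stay with whole mounts and inspect every liver.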